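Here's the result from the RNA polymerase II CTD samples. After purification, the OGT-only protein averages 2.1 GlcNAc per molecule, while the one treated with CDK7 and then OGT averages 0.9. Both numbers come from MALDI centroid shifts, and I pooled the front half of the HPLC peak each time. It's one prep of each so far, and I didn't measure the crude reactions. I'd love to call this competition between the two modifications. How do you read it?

I wouldn't call it competition yet, because your pooling could produce that difference. Glycosylated molecules usually elute earlier, so the front half enriches them in the OGT-only sample. After CDK7, phosphoform heterogeneity can dominate retention, and the same cut may enrich them much less.

Measure the crude reactions, or recombine the front and back halves proportionally if you kept them. Treat both samples with phosphatase before MALDI, with OGT inactivated, since phosphates alter both the centroid and ionization. Five phosphates weigh almost the same as two GlcNAcs.

Competition is plausible, as both enzymes can target Ser5. If the gap survives in three independent, unfractionated preps, with ATP and buffer matched in a mock kinase control, you can say that prior phosphorylation reduces glycosylation. Claiming competition for the same residues needs site mapping.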